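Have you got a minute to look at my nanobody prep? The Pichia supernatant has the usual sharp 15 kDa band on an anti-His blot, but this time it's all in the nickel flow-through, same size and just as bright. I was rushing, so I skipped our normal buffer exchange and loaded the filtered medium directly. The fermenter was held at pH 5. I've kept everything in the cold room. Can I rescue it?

Yes, almost certainly. At pH 5 the tag's histidines are protonated and bind nickel poorly, and your blot shows that the nanobody is intact and still tagged.

- Put the flow-through through your normal buffer exchange, or dialyse into 50 mM sodium phosphate, 300 mM NaCl, pH 8, using a 3 to 5 kDa membrane. This also removes medium components that compete for or strip nickel.
- Check the pH, filter, and load onto fresh or recharged resin, especially if the old column looks pale. Keep imidazole at 10 mM or less.
- Wash with 20 mM imidazole and elute with 250 to 300 mM.

If the volume is awkward, you can instead stir in 1 M Tris pH 8.5 until you reach pH 7.5 to 8. Fermentation salts often precipitate, so wait 30 minutes, then spin and filter before loading, keeping the pellet until you've found your protein.

Test that shortcut first by mixing 1 mL of adjusted material with 50 microlitres of resin for 30 minutes and running the bound and unbound fractions on a gel. If it still doesn't bind, the medium is probably interfering and you need the full exchange. Try to do it today, since yeast proteases can slowly clip the tag even in the cold.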